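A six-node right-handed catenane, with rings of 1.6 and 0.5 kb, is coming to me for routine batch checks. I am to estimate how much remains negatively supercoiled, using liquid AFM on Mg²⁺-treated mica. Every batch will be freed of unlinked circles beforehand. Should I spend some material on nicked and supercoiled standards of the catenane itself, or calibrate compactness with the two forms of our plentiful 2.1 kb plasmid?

Free circles inflating the open count would be the standard objection, but purification takes care of them.

What bothers me is that the cheaper standard lacks a constraint that the sample has. Once a surface has suppressed the coiling they share, that extra constraint may govern the sample's shape, and a borrowed calibration can even have the wrong sign.

The plasmid will lose most of its plectonemic crossings, though it should still be most open when nicked. The catenane also has positive writhe from its right-handed link, which probably folds nicked rings and is resisted by negative supercoiling. On the plasmid's scale, I might pass damaged batches and fail good ones.

Four-node catenanes with slightly smaller rings do cluster more when nicked on this surface. With six nodes I can only suspect the same, so I'll spend the material. I will split one batch, nick both rings in one half, verify both halves on a gel, and deposit them in identical buffer. The plasmid pair will serve only to measure surviving writhe. I'll classify shapes before rejecting untraceable molecules, and let the catenane standards set the direction of the scale. If their distributions barely differ, the batch checks will have to be done by gel.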